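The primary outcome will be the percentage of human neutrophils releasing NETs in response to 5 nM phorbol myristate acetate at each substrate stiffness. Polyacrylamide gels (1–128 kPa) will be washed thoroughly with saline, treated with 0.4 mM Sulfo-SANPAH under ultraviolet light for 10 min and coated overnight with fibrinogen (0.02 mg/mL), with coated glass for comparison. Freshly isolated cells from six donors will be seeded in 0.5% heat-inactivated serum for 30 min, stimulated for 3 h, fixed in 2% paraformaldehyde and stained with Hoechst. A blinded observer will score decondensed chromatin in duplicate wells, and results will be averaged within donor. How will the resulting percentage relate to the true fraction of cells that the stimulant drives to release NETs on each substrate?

The score includes every cell with decondensed chromatin, so it combines the PMA response with any activation caused by isolation or substrate contact. To distort the result, that background would have to reach tens of percent or vary substantially with stiffness. Fresh neutrophils on washed, fibrinogen-coated gels in a little serum should mostly retain lobulated nuclei over 3.5 hours. Adhesion alone is a weak trigger, and washing and overnight coating leave little reactive monomer or crosslinker. A rough expectation is a few percent background, against a PMA response often involving half or more of the cells.

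Chromatin also decondenses before it is expelled, so some scored cells will not yet have released a NET. By three hours, however, these cells are largely committed to release, making this mainly a matter of timing.

The percentage should therefore approximate the true PMA-driven fraction on each substrate, probably with a small overestimate. For illustration, a 60% score with 4% background corresponds to (60 − 4)/(100 − 4), or about 58%, induced among otherwise quiet cells. Vehicle-only wells on each substrate would supply that correction, but are unlikely to change the interpretation.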